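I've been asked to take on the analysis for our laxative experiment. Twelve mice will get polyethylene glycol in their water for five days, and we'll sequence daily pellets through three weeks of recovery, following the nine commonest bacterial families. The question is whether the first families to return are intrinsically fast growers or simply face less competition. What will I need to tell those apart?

Above all, I need total bacterial load. My default would be a Lotka-Volterra fit to log-ratios, but that treats load as constant, and a laxative could shift it a long way. With wide swings, growth rates can bear essentially no relation to those from absolute abundances, although interactions survive fairly well and perturbation effects best. That would cost me half my question. The pattern rests on just one mouse dataset involving antibiotics, so I'll have to see whether it carries over.

First, I'll request 16S copies per gram for every pellet, divide by the overall mean, and take the variance of these scaled loads.

Second, I'll fit the log-ratios, choosing as reference a family that is never absent and has the steadiest log proportion. Shopping for a better reference is unlikely to save the growth rates.

Third, I'll re-express laxative effects against whichever family moves least during dosing. That might recover the signs of strong absolute effects and miss weak ones. Its support is only one network, so I'll verify the signs in the absolute fit.

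Fourth, I'll drop each mouse in turn and vary the growth and interaction penalties. Since proportions sum to one, the penalty decides how change is shared between growth and competition. Coefficients that switch sign or rank get put aside.

Fifth, I'll fit the absolute model to proportions multiplied by scaled load. Both fits get ridge, as elastic net could zero different terms in each. After subtracting the reference family's absolute parameters from the rest, I'll correlate the fits for growth, interactions and laxative effects separately. A match will show consistency without proving either right.

My working rule is to leave log-ratio growth rates unread at a variance around 1 or higher. Even below that, every parameter class must be stable and match across fits. I won't call any family a fast grower until it clears those checks, so I'm booking the qPCR now.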